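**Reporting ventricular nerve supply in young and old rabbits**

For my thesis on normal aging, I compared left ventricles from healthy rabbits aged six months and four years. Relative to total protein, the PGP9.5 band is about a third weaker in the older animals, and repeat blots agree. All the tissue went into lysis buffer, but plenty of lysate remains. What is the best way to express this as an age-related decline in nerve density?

**Best answer**

A band like yours arises when protein from every cell in the sample is pooled. Sparse nerves contribute concentrated PGP9.5 (UCHL1), while the far larger mass of cardiomyocytes contributes its own. In mice, muscle supplies approximately three quarters of the healthy total and also explains the surge after infarction. Your animals' good health therefore does not make the blot a measure of nerve density.

If rabbits are similar, even losing every nerve would struggle to explain your drop, whereas reduced myocyte expression could. The mouse evidence is slim, however, and you would need denervated rabbit ventricle to learn the neuronal share in your species.

Report the existing result as total myocardial UCHL1. Next, probe the leftover lysate for tyrosine hydroxylase, normalize to total protein, and divide by the young group's mean. Label this sympathetic marker abundance, because the amount per fiber may vary.

A density claim needs new tissue for sections. Co-label PGP9.5, troponin T and an independent nerve marker, then divide the area of fibers outside myocytes by myocardial area in matched fields. Average per rabbit and report myocyte size alongside.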